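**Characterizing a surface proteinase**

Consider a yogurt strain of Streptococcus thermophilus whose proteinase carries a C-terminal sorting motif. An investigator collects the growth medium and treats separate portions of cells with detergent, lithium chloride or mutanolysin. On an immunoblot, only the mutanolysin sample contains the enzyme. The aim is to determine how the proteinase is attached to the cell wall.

Every sample here comes from cells with working sortase. Nothing shows how the proteinase would behave without it, and an unanchored protein can give the same blot. Some non-covalent associations survive both washes yet are lost when the surrounding peptidoglycan is digested. The result establishes tight association only.

The essential addition is a strain lacking all sortases or carrying a mutated sorting motif. Collect medium from mutant and parent, then expose separate aliquots to 0.5% SDS (25 °C, 90 minutes), 1 M LiCl (42 °C, one hour), buffer alone, and mutanolysin in 0.5 M sucrose with protease inhibitors. Equalize loading by optical density multiplied by culture volume. A proteinase deletion verifies the antibody, and a known non-covalently bound protein verifies the washes.

If the mutant loses proteinase to the medium or washes, even partly, report sortase-dependent or motif-dependent anchoring. If the strains look alike, fractionation cannot decide. Test whether the enzyme remains with purified walls boiled in SDS, or seek the peptidoglycan-linked peptide by mass spectrometry. Only chemical analysis demonstrates the bond itself.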